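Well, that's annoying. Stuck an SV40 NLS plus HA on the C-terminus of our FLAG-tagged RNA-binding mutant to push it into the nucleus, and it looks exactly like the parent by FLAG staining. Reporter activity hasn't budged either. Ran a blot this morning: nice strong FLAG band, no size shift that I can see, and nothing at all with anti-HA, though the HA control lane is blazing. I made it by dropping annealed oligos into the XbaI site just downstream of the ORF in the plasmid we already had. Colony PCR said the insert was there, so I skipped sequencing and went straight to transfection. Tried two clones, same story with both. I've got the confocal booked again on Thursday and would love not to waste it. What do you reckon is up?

I reckon the original stop codon is still there. If the XbaI site is downstream of the ORF, your oligos landed in the 3' UTR and you're making the parent protein. That explains the positive colony PCR, the missing HA and both clones behaving alike. You probably haven't tested the NLS at all yet.

Check the map now for a stop between the ORF and the site, and send both clones for sequencing today. The possibilities, in order, are:

- The stop is still present. Delete it by site-directed mutagenesis in a clone with a correctly oriented insert, making sure that the intervening bases keep the tag in frame and add no other stop.
- The insert is backwards, which a single site allows and flanking primers won't reveal. This could be true as well, so screen with one vector primer and one of your oligos.
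- The tag is out of frame, through design or an oligo error. Rebuild it with corrected oligos.

For Thursday, I'd order primers now to amplify around the parent plasmid, replacing the stop with a short linker, the NLS, HA and a new stop. Split the addition between the two primer tails, then phosphorylate, ligate and treat with DpnI. That fixes all three problems without waiting for the diagnosis. Gibson assembly is a good alternative if the plasmid amplifies badly. Allow about four days from primers to stained cells, and transfect three or four minipreps while they're being sequenced.

Before the confocal, check a spare well for HA by blot or staining. Don't rely on a size shift, since the extra 2 kDa or so is easy to miss. Costain for FLAG and HA, with the parent alongside. If the protein is HA positive but still cytoplasmic, try two or three tandem NLS copies.

If you can't transfect by Wednesday, move the booking, as the current clones are unlikely to show you anything new.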